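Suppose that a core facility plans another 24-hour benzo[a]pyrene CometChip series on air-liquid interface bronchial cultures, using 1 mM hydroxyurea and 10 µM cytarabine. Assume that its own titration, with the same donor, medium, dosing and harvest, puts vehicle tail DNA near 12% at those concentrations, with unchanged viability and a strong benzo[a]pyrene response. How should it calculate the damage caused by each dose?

A vehicle reading, V, contains baseline damage plus anything the inhibitors add. A treated reading, T, also contains trapped adduct repair, so the induced damage is T − V. That difference becomes harder to detect when V is high.

Full-strength inhibitors do ordinarily raise V in this type of culture, which is the reason for quartering them. Here, however, the facility's titration under identical conditions already establishes a low V, healthy cells and a clear difference. Keep 1 mM and 10 µM, and subtract the concurrent inhibitor-treated vehicle from each dose.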